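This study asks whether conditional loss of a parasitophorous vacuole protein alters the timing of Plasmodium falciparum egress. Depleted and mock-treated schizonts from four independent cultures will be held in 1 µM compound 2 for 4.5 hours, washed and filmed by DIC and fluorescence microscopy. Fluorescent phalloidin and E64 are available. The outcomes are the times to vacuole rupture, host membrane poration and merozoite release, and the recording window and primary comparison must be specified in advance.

All primary timings will come from cells washed into 37°C medium containing phalloidin and no E64. Although E64 simplifies scoring, it can roughly double the time to vacuole rupture and poration, and may conceal a difference even when both groups receive it.

Filming will begin four minutes after washout. An E64-free pilot of about 30 minutes will determine the window. Where poration is unresolved, host rupture will serve as its upper bound. Cells already ruptured will be retained as events at or before the first frame, and the fraction never rupturing will be reported. The primary estimate will be the depleted-minus-mock difference in median time from washout, averaged across cultures, with a confidence interval.

A separate E64 arm will test whether poration occurs and whether any phenotype requires cysteine protease activity. Its timings will be neither pooled with the primary data nor rescaled. Because findings elsewhere are mixed and evidence for masking is limited, we will compare vacuole rupture times, and the difference between groups, with and without E64 in each culture.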